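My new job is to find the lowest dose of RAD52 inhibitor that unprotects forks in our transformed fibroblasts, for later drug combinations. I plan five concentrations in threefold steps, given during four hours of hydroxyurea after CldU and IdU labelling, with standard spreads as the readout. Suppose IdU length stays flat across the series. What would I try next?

Before raising the dose, I should ask whether my readout can move. It scores the disappearance of something labelled twice over, and a treatment that removes only one copy will look inert at any strength.

RAD52 inhibition may be just such a treatment. MRE11 appears to take one nascent strand from the reversed fork, while the other keeps the fibre full length. I could pass over effective doses and settle on a needlessly toxic one.

So I'd repeat the same series with S1 nuclease, which is as relevant here as in gap assays because it destroys that remaining strand. I'd permeabilise, wash, and digest with 20 U/mL for 30 minutes at 37°C before spreading, keeping buffer-only partners. The evidence is slim, so I'd first confirm that 50 µM mirin rescues any shortening, then take the lowest dose that reproducibly shortens tracts against digested vehicle.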